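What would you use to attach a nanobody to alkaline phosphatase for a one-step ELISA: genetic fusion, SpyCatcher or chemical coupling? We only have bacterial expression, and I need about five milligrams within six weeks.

I'd use a genetic fusion to E. coli alkaline phosphatase (PhoA). It's a well-established format, and PhoA dimerises, so you gain avidity. Five milligrams in six weeks is realistic from a few litres, although yield depends on the nanobody.

Order a construct with a pelB leader, the nanobody, a flexible linker of 10 to 15 residues, mature PhoA and a C-terminal His tag. Both partners have disulfides, hence the periplasmic export. Use the D153G/D330N variant, which is considerably more active than wild type.

Start with 50 mL cultures of BL21(DE3) in TB, inducing at OD600 0.6 to 0.8 with 0.1 to 0.2 mM IPTG overnight at 20 °C. Check both periplasmic extract and medium with pNPP, since these fusions can leak. Try the crude extract on antigen-coated and blank wells too, which confirms both halves work before you scale up. Then grow 2 to 4 litres, according to yield, and purify by osmotic shock and nickel affinity. Allow two weeks for the gene, one for the pilot and one for production, leaving two spare.

EDTA strips both the enzyme's metals and the column, so dialyse it out and restore magnesium and zinc. Store in TBS with 1 mM magnesium chloride, 0.1 mM zinc chloride and 50% glycerol at minus 20 °C. Use TBS for the ELISA as well, because phosphate inhibits the enzyme. Titrate the fusion from about 0.05 to 5 µg/mL and develop with 1 mg/mL pNPP, reading at 405 nm.

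SpyCatcher is my fallback if the pilot gives much below 1 mg/L, and the better choice if you'll be testing many nanobodies. Express the partners separately and mix for an hour or two, then remove free nanobody by gel filtration so it can't compete. Chemical coupling is worthwhile mainly if you need the extra sensitivity of calf intestinal phosphatase. In that case, buy it maleimide-activated and give the nanobody a C-terminal cysteine.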